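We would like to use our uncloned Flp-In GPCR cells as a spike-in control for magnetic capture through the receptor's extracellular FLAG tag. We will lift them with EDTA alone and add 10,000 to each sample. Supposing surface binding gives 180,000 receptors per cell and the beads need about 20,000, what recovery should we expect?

Protease damage to the tag is the usual fear, but lifting with EDTA avoids it. The subtler issue is that success is decided one individual at a time, while your safety margin belongs to the group. One member's surplus can't rescue another that has nothing, although it can keep the average high.

Your ninefold margin suggests almost complete recovery. Yet if half the cells averaged 360,000 and half had none, perfect beads would recover only half, and you would condemn a working method.

Recovery can't be predicted from that mean. For reasons not understood, some receptors vary from undetectable to very abundant across a Flp-In pool, in spite of selection and a single integration site.

For now, model a narrow population alongside broad ones with 25% and 50% negatives. Then stain chilled live cells for FLAG against parental controls, scale the corrected intensities to average 180,000, and take the fraction above 20,000 as your ceiling. If you need a more uniform control, try sorting the brightest tenth, and remeasure both binding and distribution afterwards.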